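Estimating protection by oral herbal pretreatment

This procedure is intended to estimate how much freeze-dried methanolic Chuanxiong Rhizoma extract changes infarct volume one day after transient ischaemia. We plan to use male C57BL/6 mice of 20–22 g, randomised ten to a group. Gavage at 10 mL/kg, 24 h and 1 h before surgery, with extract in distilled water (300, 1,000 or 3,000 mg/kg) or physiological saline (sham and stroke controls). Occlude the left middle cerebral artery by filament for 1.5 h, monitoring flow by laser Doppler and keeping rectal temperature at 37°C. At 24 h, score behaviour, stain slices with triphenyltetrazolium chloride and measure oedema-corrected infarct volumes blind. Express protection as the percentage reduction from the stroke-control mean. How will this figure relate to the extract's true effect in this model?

I notice that the extract is given in water while controls receive saline, so I should check whether an electrolyte difference could alter brain injury. Each gavage is about 0.2 mL, against roughly 13 mL of body water. Even with no excretion, that would dilute plasma sodium by only about 2 mmol/L, and the first dose will have been cleared long before surgery. Materially changing the injury would probably take a sustained disturbance several times larger. Surgery is common to the stroke groups and the volumes are corrected for oedema, so I would dismiss this as an important bias.

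I also wonder whether Chuanxiong's vasoactive constituents could lessen the ischaemia itself. Better collateral flow would be part of a pretreatment's real effect, though, and would only mislead me if I claimed direct neuronal protection. Laser Doppler should reveal failed occlusions, and temperature control guards against protection from cooling during surgery.

Finally, ninety minutes of occlusion can kill some mice before staining, usually those with the largest infarcts. It would take markedly unequal losses to shift the comparison much. Nothing here suggests that, and the early endpoint limits the opportunity, although I would report deaths by group.

I therefore expect the percentage reduction to be a fair, approximately unbiased estimate of each dose's true effect on infarct volume at 24 hours in this model. With ten mice per group and infarct variation of perhaps 25–30%, its standard error would be roughly ten percentage points, so it may land on either side of the truth. The procedure can stand as planned.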